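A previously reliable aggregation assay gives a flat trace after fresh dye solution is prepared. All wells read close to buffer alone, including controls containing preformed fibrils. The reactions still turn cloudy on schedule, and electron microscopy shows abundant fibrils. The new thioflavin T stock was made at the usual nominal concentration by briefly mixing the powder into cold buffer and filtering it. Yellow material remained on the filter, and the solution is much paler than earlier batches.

Most of the thioflavin T never dissolved and was removed by the filter, leaving too little to report the fibrils. The aggregation itself is fine.

Remake the stock at about 1 mM in room-temperature water, where it dissolves more readily than in cold buffer. Mix or briefly sonicate until no solid remains, then pass it through a low-binding 0.2 µm filter, discarding the first few drops. Measure a diluted sample at 412 nm, using an extinction coefficient of 36,000 per molar per centimetre. If filtering still removes much dye, centrifuge instead.

Check it against preformed fibrils and store it in the dark. Adding good dye to the existing wells should recover endpoint readings, although the kinetics need repeating.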